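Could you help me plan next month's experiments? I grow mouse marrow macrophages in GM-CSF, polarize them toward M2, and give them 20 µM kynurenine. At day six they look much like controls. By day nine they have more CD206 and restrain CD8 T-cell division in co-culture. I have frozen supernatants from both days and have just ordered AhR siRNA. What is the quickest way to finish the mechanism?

Hold the siRNA for one round. That lag suggests your macrophages are turning kynurenine into quinolinate, and AhR knockdown would leave the active molecule unidentified.

Send the frozen supernatants for quinolinate measurement by mass spectrometry. Meanwhile, start the experiment that matters most, which has six arms: vehicle, 20 µM kynurenine and 20 µM quinolinate, each with or without UPF648 to inhibit kynurenine 3-monooxygenase. Kynureninase-knockout cells would also serve. Check that the block really lowers quinolinate production.

Read CD206 and suppression on days six and nine. Start near five T cells per macrophage, adjusting until control macrophages barely suppress.

I expect quinolinate to work earlier and to keep working under the block, while kynurenine loses its effect. If so, test the proposed NMDA receptor/Foxo1/PPARγ route. Include receptor knockdown, because the NMDA assignment rests mainly on drugs.

Should kynurenine remain effective with conversion demonstrably shut down, look toward direct signaling or a different metabolite. Your siRNA will be useful afterward in either case, since showing conversion does not exclude an AhR contribution.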